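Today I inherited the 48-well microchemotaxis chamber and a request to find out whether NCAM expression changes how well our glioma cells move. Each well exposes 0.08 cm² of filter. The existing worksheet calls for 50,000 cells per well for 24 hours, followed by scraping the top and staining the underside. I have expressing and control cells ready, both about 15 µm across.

I should work out how full those wells get. Coverage is number × footprint ÷ area, so 50,000 × 1.8 × 10⁻⁶ cm² ÷ 0.08 cm² gives a complete layer. NCAM is an adhesion molecule. Packed together all day, the expressing cells could tether one another above the filter, and I might record a loss of motility where there is a gain.

The sparse load for a 0.33 cm² insert is about 20,000 cells, which scales to roughly 5,000 here. I'll use that for my main measurement and put 50,000 in neighboring wells.

All wells share one filter, so trying 4, 8 and 16 hours means separate runs, each containing both lines and lasting less than a doubling. I'll inspect before scraping and keep the earliest countable run in which both sparse groups remain largely single. Low counts will mean reading entire wells and filling more of them.

I can't predict whether crowding matters in these cells. If the NCAM-to-control ratio differs between loads within a run, I'll report both and favor the sparse value for individual motility.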